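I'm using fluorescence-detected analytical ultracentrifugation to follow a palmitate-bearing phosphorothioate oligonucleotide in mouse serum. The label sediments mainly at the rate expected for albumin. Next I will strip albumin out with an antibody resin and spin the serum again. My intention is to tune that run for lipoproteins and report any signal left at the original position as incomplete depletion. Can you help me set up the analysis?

Start by ranking every possible carrier by C/Kd, its binding-site concentration after depletion divided by its measured dissociation constant. Include transferrin and the backbone binder histidine-rich glycoprotein alongside lipoproteins. That glycoprotein is scarce, but its tight binding could keep your label on an albumin-sized species after complete albumin removal. Sedimentation, like a sizing column, cannot identify similarly behaving proteins, so neither run proves albumin binding. Keep the original range in your analysis and assay residual albumin directly. The replacement carrier is not established, so remove your top candidate, then restore it, and follow the signal.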